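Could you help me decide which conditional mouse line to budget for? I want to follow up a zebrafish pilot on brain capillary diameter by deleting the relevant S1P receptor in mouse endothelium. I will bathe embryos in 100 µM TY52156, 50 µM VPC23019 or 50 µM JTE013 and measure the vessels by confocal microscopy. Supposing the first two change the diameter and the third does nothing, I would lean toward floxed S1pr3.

Most people would pick the target shared by the two active drugs' labels, which could buy you the wrong mouse. In zebrafish overexpression rescue at your doses, TY52156 acts only against S1pr1 among S1pr1, S1pr2, S1pr3a and S1pr5a, and VPC23019 appears to act against all four. TY52156 also behaves like an S1pr1 blocker in embryonic brain capillaries, though its selectivity there and its effect on S1pr3b remain open. On thinner evidence, JTE013 can miss S1pr2, so its silence excludes nothing.

Spend a few days to weeks on fish genetics first.

1. Prepare verified knockouts, beginning with s1pr1 and then covering s1pr2 and both s1pr3 paralogues.
2. Measure capillaries in controls and knockouts given vehicle or 1, 10, 30 and 100 µM TY52156.
3. Accept a subtype if the drug reproduces its knockout and causes no further change in it.
4. If the drug does more, check the editing, then test which receptors' overexpression phenotypes it rescues.

Budget for one line now, with S1pr1 as the provisional candidate, and order only after the knockouts identify the receptor.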